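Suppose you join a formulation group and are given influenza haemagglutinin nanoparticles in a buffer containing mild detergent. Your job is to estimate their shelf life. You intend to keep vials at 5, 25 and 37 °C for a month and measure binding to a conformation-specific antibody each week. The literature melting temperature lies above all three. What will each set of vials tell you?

Each binding reading comes from the molecules that still present the right shape. Well below melting, you are watching folded protein age. Within the melting transition, some is unfolded from the outset, and its decline may say little about life in a refrigerator.

Can the literature tell you which you are watching? Consider a scaffolded ancestral SARS-CoV-2 receptor-binding domain with a reported melting point of 49 °C. In 0.75% CHAPS it melts at about 37 °C. Its nanoparticles in that buffer begin losing receptor binding within a week at 35–40 °C, yet last four weeks at 22–27 °C. CHAPS is only a suspect, and different laboratories find different detergent effects, so for haemagglutinin you must measure.

Take one batch, with and without detergent, and scan tryptophan fluorescence from 20 to 95 °C in one run. Beware that Triton X-100 can mask the signal. Then compare your weekly samples with a −70 °C reference, since binding can fade before aggregates appear. Base the shelf life on vials held below your formulation's melting onset.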